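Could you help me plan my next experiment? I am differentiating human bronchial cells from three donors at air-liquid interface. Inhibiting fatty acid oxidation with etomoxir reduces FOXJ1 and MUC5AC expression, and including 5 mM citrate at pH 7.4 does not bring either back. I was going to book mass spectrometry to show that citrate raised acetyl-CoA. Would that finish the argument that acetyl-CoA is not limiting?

It would not, because citrate might deliver acetyl-CoA while blocking differentiation itself. Both citrate and acetate can suppress mouse airway differentiation at your dose, even with pH adjusted. The evidence is narrow, and feedback on fatty acid oxidation is only a suspected cause.

Postpone the booking. For each donor, run vehicle, etomoxir, citrate alone, and the combination side by side, balancing sodium and pH. Look at citrate alone first. If it resembles etomoxir, report the rescue as uninformative and reduce the concentration. Mass spectrometry becomes worthwhile after you repeat the rescue at a dose that permits differentiation, if one exists.

Meanwhile, leave oxidation running and inhibit SLC25A1 and ATP citrate lyase, one at a time, from airlift. Count mature cells once controls have ciliated. This can reduce ciliation, although groups get different answers, so check your donors. Confirm depletion through histone acetylation, since ACSS2 can compensate, and try knockdown or BMS-303141 before concluding that nothing happens. Poor differentiation in healthy cells fits a cytosolic shortage, whereas normal differentiation despite depletion weighs against it.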